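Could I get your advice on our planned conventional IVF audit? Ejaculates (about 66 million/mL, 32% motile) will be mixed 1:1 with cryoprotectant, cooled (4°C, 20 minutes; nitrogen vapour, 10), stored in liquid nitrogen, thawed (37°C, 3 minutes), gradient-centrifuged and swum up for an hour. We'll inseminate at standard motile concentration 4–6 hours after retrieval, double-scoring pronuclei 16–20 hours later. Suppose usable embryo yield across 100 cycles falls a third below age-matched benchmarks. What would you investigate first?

A sperm in this protocol shrinks as cryoprotectant arrives, meets ice and concentrated salts in the vapour, and swells on thawing. Many will die or stop swimming, so freezing is a natural suspect. However, the gradient and swim-up select survivors, and the dose is set by motile count. Roughly, a 3 mL ejaculate contains 60 million motile sperm. Half surviving and 5–10% recovery would leave 1.5–3 million, against about 100,000 needed per insemination. The oocyte therefore meets a normal number of swimmers.

Those survivors have partly capacitated membranes and shorter lives, so hours of warm waiting could matter. With thawing timed to insemination, though, they reach the oocyte while competent. Explaining the whole deficit would require fertilization to fall from roughly 65% to 43%, or an equivalent developmental loss, which is much more than expected from freezing such semen.

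The first investigation should be a stage-by-stage comparison with the benchmark: oocytes retrieved, maturity, two-pronuclear fertilization, and usable embryos per zygote, using matching definitions. Oocyte number and quality, culture conditions or grading are likelier explanations than sperm storage. Post-thaw survival and holding time become the priority only if the loss sits at fertilization of mature oocytes.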